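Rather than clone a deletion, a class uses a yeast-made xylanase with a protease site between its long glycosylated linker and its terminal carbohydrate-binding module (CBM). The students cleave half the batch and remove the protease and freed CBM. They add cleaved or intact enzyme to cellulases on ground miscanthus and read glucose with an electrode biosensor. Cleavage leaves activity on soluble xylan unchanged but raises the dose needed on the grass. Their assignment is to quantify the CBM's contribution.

Question 1. Why might comparing cleaved with intact enzyme mislead them?

Answer. Cleavage leaves the glycosylated linker on the catalytic domain, just as a genetic deletion would. That remnant can impair biomass hydrolysis even when soluble-substrate activity is normal. Any such handicap gets counted as CBM benefit.

Question 2. What additional protein do they need?

Answer. They need the catalytic domain without the linker, made in the same yeast. It should extend a few residues past the last predicted helix, because a cut that clips the helix may lower stability. They should run all hydrolyses well below the lowest measured melting temperature.

Question 3. How should they analyse the three proteins?

Answer. They should titrate each and find the molar doses giving identical glucose at one time point: I for intact, C for cleaved and B for bare. Then C/I = (B/I) × (C/B). B/I measures the CBM and linker together, and deserves the headline if C/B, the remnant's effect, is clearly above one. Not every laboratory sees a penalty, so they must check C/B with replicates at several yields.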